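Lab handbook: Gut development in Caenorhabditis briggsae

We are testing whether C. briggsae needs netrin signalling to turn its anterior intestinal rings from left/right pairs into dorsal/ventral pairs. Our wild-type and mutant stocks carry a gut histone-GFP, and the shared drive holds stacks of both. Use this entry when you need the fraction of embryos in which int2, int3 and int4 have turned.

A quick count of dorsal/ventral nuclear pairs could pass failed rings as normal, because nuclei can take those positions inside cells that remain left and right. In C. elegans, this makes almost complete failure look minor. The error in C. briggsae needs checking, so note nuclear positions beside your calls.

1. Label gut membranes and all membranes in different colours, since you need both cell edges and landmarks.
2. Film wild type first, because timing and direction may differ from C. elegans.
3. Collect stacks about every eight minutes from before rotation, so that you know which cell began on the right.
4. Reslice each ring transversely. Draw the midline from the ventral neurons to the hypodermis between the dorsal muscles, which gives a reference outside the gut.
5. Score rotation only when both cell boundaries have travelled the same way, leaving one cell dorsal and one ventral. A single edge can shift without any turn. Boundaries still near the midlines mean failure.
6. Record direction separately, because a backward turn also yields a dorsal/ventral pair.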